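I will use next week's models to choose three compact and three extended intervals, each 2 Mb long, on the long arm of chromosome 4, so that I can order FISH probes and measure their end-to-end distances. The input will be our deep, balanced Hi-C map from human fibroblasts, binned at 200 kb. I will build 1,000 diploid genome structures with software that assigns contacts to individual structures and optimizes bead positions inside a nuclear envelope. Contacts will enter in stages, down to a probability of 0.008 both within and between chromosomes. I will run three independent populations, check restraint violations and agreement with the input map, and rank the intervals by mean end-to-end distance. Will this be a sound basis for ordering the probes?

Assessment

Each 2 Mb interval spans ten beads, so the first question is whether the contacts that shape it survive the 0.008 cutoff. Contact probability falls roughly inversely with separation at this scale. If neighbouring beads touch nearly all the time, beads nine or ten steps apart should touch around 5 to 10% of the time. Even an extended interval with threefold fewer contacts stays above the cutoff, so most of its 45 internal pairs will inform the model.

Contacts between chromosomes are another matter. A bead sharing a few such neighbours among roughly 30,000 candidates has an average pair probability near 0.0001, so the same cutoff discards most of them. That could distort which chromosomes sit together or where they lie in the nucleus. But we are ranking distances of perhaps 0.5 to 1 micrometre within a territory several micrometres across, and these are governed mainly by the much more frequent local contacts. A general shift in packing is unlikely to swap the extremes.

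Sampling noise looks smaller still. A thousand diploid structures give 2,000 copies of each interval. With a spread of, say, 300 nm between copies, the mean is uncertain by about 7 nm. The long arm offers around 70 separate intervals, whose extremes plausibly differ by a couple of hundred nanometres, so chance will hardly choose our six. The three independent populations will also reveal any dependence on the optimization run.

Finally, Hi-C records close encounters, whereas FISH measures the whole distribution of distances, and an occasional loop could make an open interval seem compact. Assigning contacts to individual structures limits this, because a loop present in 5% of copies shifts the mean by only about 5%. Absolute distances will depend on bead size, but choosing probes requires only the order.

We can be reasonably confident that the models will separate compact from extended intervals. This is a sound basis for ordering the probes, so proceed with next week's run.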